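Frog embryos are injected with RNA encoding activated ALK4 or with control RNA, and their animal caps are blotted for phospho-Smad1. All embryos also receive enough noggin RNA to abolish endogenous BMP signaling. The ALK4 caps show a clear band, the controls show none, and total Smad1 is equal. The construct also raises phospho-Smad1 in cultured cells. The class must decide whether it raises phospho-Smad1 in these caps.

A hasty answer would wrongly reject this comparison on the grounds that an overexpressed receptor might be concealing a loss of native signal.

**1. When would that objection be justified?**

It applies when a related receptor is already generating the readout and needs a partner that the transgene can occupy, such as a type II receptor. The measurement then combines surviving native signal with direct output and can fall below normal. Supplying extra partner tests that explanation.

**2. Which fact settles the matter here?**

Every cap received enough Noggin to silence BMP signaling, and the blank control lanes agree. However much type II receptor ALK4 occupies, there is no native phospho-Smad1 to remove. Adding extra partner is unnecessary for this question.

**3. How should the blot be analyzed?**

Use the ordinary comparison. Subtract background, divide phospho-Smad1 by total Smad1, and compare the groups across independent clutches. Report a difference, since a fold change over a blank lane is unstable. A reproducible increase means that activated ALK4 raises phospho-Smad1 under these conditions.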